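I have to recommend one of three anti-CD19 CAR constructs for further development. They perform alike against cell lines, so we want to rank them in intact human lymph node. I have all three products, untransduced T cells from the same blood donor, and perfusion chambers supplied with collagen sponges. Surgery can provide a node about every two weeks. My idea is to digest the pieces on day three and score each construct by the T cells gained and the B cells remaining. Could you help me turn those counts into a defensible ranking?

The cells in a day-three digest are those that stayed in the tissue, plus any that entered or stuck to it. Between collagen sponges, lymphocytes escape into the medium and viability drops, so B cells disappear whichever construct you add. A sound ranking therefore depends first on embedding the tissue in agarose, which improves both retention and survival.

1. Cut four 3 mm cubes per chamber, with a chamber for each construct and one for untransduced cells. Measure cell number, viability and subsets in matched fresh pieces.
2. Omit the sponges. Cover each set of cubes with 300 µL of 0.5% agarose at 40 °C and let it solidify.
3. Seat the gel between the two adaptors with 10 mL of medium. Alternately infuse and withdraw 3 mL at 1 mL/min, with five-second pauses.
4. At 24 hours, add CFSE-labeled T cells to the medium. For a 1:1 ratio, multiply total tissue cells by the B cell fraction, so 8 million cells at 25% need 2 million T cells. Keep the gel on, because CAR T cells reach the tissue despite the small pores.
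5. Harvest 48 hours later. Dissociate two cubes for Annexin V/DAPI flow cytometry with subset markers, and section two.
6. Calculate retention as tissue cells divided by the sum of tissue and medium cells, excluding labeled cells. Express viability and subset frequencies relative to that donor's fresh values.
7. Rank killing by the fall in live B cells relative to the same node's untransduced chamber.

Score entry separately in sections, since digests include surface-bound cells. Expect a couple of percent of cells at best, and do not assume that the best infiltrator kills most.

Support for this approach comes from one laboratory, so check that your ranking repeats across donors. It may not predict performance in patients.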